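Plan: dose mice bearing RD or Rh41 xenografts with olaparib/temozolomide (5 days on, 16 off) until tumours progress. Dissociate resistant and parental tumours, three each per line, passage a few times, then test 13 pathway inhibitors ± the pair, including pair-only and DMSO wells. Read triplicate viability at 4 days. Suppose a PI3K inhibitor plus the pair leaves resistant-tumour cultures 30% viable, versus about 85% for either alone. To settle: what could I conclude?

Resistance acquired in mice could fade during dissociation and passaging, but the pair-only wells would reveal that. These cultures remain about 85% viable, so at a dose that kills the parental cultures run alongside, they are still resistant. Reversion also would not explain why killing requires the added inhibitor.

Two independent treatments that each leave 85% should together leave roughly 72%. The observed 30% is far below that.

Provided it holds across the replicate tumours, I could conclude that the PI3K inhibitor restores sensitivity to olaparib/temozolomide in these resistant cultures, with a greater than additive effect at the doses tested. That makes the triple combination worth testing in mice.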